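A cell biologist would assume that equal amounts of a transporter mean equal transport. Yet cells engineered to make SLC7A11 tend to import less cystine than cells that naturally contain as much, probably because it competes for a partner needed to reach the surface. Anything you add to a cell may have to queue behind existing users.

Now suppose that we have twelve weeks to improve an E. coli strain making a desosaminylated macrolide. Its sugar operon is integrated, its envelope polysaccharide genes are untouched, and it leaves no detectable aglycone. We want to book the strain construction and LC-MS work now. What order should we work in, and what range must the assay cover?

Our imported enzymes resemble that transporter, and what they queue for is TDP-4-keto-6-deoxy-D-glucose, which also supplies the envelope. Here is something the analogy won't tell you: adding the sugar genes can slash polyketide output while everything made still gets its sugar. The reason is unknown. Schedule only synthase work, and you may miss a tenfold gain.

So begin by comparing total molar output with that of a matched aglycone-only strain. If ours falls far short, spend the next weeks deleting rmlC, wecDE and vioAB where present, sparing rmlA and rmlB. Put the synthase later. Have the assay cover about 0.5 to 30 times the parent titre, by running your usual dilution alongside further tenfold and hundredfold dilutions.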